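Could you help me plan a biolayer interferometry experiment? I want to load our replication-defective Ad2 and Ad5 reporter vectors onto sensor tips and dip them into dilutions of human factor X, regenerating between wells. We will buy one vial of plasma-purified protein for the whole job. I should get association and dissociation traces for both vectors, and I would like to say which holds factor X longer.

Build in a test of the factor X (FX) on both vectors. In surface plasmon resonance (SPR), plasma-derived FX can disturb measurements on certain immobilized adenovirus types, so using one vial doesn't ensure an even contest. That comes from a brief mention concerning species C and a single supplier, and you will have to find out whether it applies to your tips. Contaminating factor Xa is a candidate cause, which makes inhibiting it worth trying, though the benefit and any effect on binding are unknown.

First, prepare two aliquots. Bring one to 125 µM GGACK, which blocks Xa irreversibly, and give the other solvent alone. Leave both on ice for 30 minutes. Dialyze them in separate vessels at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂ at pH 7.4. Dialyze the vectors likewise, and read each FX concentration at 280 nm.

Next, load fresh Ad2 and Ad5 tips for each aliquot. Borrow the SPR buffer as a starting point by adding 0.1% bovine serum albumin and 0.05% polysorbate 20 to the dialysis recipe. Chip loadings and flow rates don't transfer to your instrument. Measure four FX concentrations, one of them twice. SPR regeneration uses 2 minutes with 3 mM EDTA in place of calcium and magnesium, then 1 minute back in assay buffer, so confirm that this restores your baseline. Subtract both a reference tip and a buffer blank, fit globally to a 1:1 model, and quote no rates where it fails.

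Finally, judge each vector separately, since good Ad5 traces cannot vouch for Ad2. If neither aliquot repeats well, check for leftover protease activity, aggregation and tip problems. If they repeat well but conflict, leave the answer open, as GGACK could have either corrected the measurement or modified FX. If only the treated aliquot works, use it for both vectors and replace any untreated comparisons. If both are reproducible and coincide, go ahead and compare off-rates.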